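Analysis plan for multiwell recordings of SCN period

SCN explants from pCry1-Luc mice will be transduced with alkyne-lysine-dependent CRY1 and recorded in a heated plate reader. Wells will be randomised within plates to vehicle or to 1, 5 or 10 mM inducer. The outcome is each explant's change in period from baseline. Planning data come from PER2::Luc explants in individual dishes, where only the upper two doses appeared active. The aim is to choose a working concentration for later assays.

Expected effects. The planning data will be adjusted upward by 0.7–1 h per dose. Unadjusted values would probably be too small, because the line in which CRY1's partner PER2 is fused to luciferase appears less responsive than the line with native PER2. We therefore predict activity at 1 mM and up to approximately twofold greater lengthening at higher concentrations.

Sample size. The primary contrasts will compare 1 and 5 mM with vehicle. For 80% power, n ≈ 19 × (SD/effect)² + 1. A discounted effect of 0.5 h and an assumed SD of 0.5 h require 20 explants per arm. The 10 mM arm will receive 25 to allow for stronger damping. Explants without a measurable period will be reported by arm.

Verification. Because the adjustment is weakly established and its cause unknown, a preliminary plate containing both lines and one virus lot will update these assumptions. Lengthening will be accepted if it persists across several cycles, reverses after washout, and is corroborated by calcium recordings from the same explants.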